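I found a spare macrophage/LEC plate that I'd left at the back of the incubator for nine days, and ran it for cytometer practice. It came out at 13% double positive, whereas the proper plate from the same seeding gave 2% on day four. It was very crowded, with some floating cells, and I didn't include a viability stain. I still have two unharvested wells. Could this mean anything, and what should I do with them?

It could, although my best bet is that much of the 13% comes from dead cells, clumps and macrophages that have eaten dying LECs. Extra fusion is also plausible, because time, crowding and spent medium could all favor it. Rodent macrophages and LECs fuse much more readily without serum, and exhausted medium might impose a similar stress. Your two wells can separate these, so use them today without feeding them first.

1. Image both before harvesting. Add Hoechst to one at about 1 µg/mL for 15 to 20 minutes. Hybrids should have both labels throughout one cell, usually with two or more nuclei, whereas engulfed material appears as discrete spots.
2. Save the medium. Note its color, spin it and freeze the supernatant at -80°C for testing later.
3. Run the well without Hoechst on the cytometer. Rinse off floaters, detach gently, filter in buffer with 2 mM EDTA and add a viability dye. Use the day four settings and compare double positives before and after live and singlet gating, leaving room for large cells.
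4. Fix the Hoechst well in 4% paraformaldehyde for 15 minutes and count hybrids in random fields, ideally with z-stacks to exclude overlapping cells.

If gating brings the figure back near 2% and you see few hybrids, it was mostly death and aggregates. If it stays high but the second color is punctate, it's probably phagocytosis.

If you find plenty of convincing hybrids, you may have stumbled on better fusion conditions. Repeat with fed and unfed wells harvested on days 4, 7 and 9, including single-color cultures of the same age to control for autofluorescence. Trying the saved medium 1:1 with fresh on a new coculture will show whether something soluble contributes. Count hybrids per well too, since the percentage can rise simply because the parents die.

Either way, if your usual assay stays in serum, try washing some wells after overnight attachment and keeping them in serum-free DMEM with 1% BSA for five days, with the same viability and imaging checks.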